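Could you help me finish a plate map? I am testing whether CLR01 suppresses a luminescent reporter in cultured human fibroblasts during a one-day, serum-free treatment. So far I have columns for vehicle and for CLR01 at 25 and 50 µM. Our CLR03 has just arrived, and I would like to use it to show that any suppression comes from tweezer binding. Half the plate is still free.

Use that space for both compounds at 5 and 15 µM. Copying your current doses is risky, because CLR03 can be harder on cells than the tweezer itself. With your treatment, expect MTT viability to hold through 50 µM CLR01 but possibly to slip once CLR03 passes 16.7 µM. Sick control cells give less light, so specific suppression could look nonspecific.

1. Run a viability plate first, since that cutoff comes from sparse data. Copy your density, medium and timing, sample several doses from 15 to 50 µM, and record both MTT and nuclei.
2. Decide each compound's limit separately, requiring 90% of vehicle viability. Until then, keep CLR03 at or below 16.7 µM.
3. Judge specificity from equal doses that both pass, confirming that CLR03 matches vehicle in light output and cell number.
4. Test CLR01 doses beyond the control's limit against vehicle, with viability wells beside them. If only those doses work, the role of binding remains untested.

Avoid rescuing the control with serum, which can also block CLR01 activity.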